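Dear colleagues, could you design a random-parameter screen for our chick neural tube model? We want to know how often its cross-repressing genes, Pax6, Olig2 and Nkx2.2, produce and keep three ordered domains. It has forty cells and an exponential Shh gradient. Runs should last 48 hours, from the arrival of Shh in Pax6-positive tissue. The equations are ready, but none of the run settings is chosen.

The setting we would decide first follows from your signal reaching cells that already contain a regulator. Models with competing stable states remember their beginnings. Omit a resident repressor, and its targets get an artificial head start that may become permanent.

If Pax6 began at zero, Nkx2.2 might establish itself too far dorsally and then keep Pax6 off, so that you would reject sound parameter sets. This is only a suspicion for your equations. In fly segment polarity models, starting the already expressed ci and ptc products at zero can lower success about sixfold, but that size can't be carried over to chick.

We propose the remedy used there, which is to solve for the resident species' steady state separately for each parameter set. Please confirm from expression data everything present before Shh arrives, including any receptor or Gli species you model. We will isolate those equations without Shh, apply a root finder from several guesses, and start the cells at the solution. Olig2 and Nkx2.2 will stay at zero, since their induction is under test. As steady state only approximates young tissue, we will also run the same sets from zero and report both fractions. If the suspicion is right, the equilibrated runs should show fewer expanded Nkx2.2 domains.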